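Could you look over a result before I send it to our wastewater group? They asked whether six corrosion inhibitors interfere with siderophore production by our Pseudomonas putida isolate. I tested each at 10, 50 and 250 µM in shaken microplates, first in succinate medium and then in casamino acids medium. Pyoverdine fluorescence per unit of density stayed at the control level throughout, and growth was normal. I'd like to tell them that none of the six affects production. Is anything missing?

The usual way to confirm a negative is to repeat it in another medium, as you have, but that leaves the vessel unchanged. Pyoverdine production depends partly on oxygen, which can run short even in shaken wells. If your controls are already held back, an inhibitor may have little visible effect. A compound that looks inert in a plate can remove a quarter, or even most, of the production in a flask.

Here is what I would do before writing to them.

1. Put 5 mL of your succinate medium in 50 mL Erlenmeyer flasks and shake at about 180 rpm. This shallow fill is the essential change, so don't top them up.
2. Include all six compounds at 250 µM, provided growth stays normal. Your flat results give you no basis for picking favorites.
3. Set up fresh plates with the same inoculum, medium, solvent and temperature. Each format needs its own solvent controls and at least three independent cultures per treatment.
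4. Follow growth and harvest at comparable phases, which may fall at different times.
5. Read supernatant fluorescence, subtract blanks and divide by culture density. Include cell-free blanks of each compound to catch optical interference.
6. Within each format, calculate R as the normalized treated signal divided by the normalized control signal, with a confidence interval. The percent reduction is 100 × (1 − R).
7. Compare the ratios, and then the controls. Weaker control production in wells suggests that the plate is limiting.

If both intervals rule out a change that matters, report no substantial effect under those conditions. If the formats disagree, send both results and run a dose series in the responsive one. Until then, say only that you detected no effect in microplates.

The evidence for this problem is narrow, and your isolate may not share it. Mixing, dispersal or sorption to plastic could also cause a discrepancy, so before blaming oxygen, vary the fill in identical flasks and ideally measure dissolved oxygen.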